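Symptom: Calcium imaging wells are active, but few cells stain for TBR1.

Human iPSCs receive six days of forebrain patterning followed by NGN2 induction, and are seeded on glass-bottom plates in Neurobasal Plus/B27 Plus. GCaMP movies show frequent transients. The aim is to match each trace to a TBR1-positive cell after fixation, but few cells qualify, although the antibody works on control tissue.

Newly induced neurons remain responsive to regional signals. Seeding them in Plus can therefore lower TBR1 and turn on posterior genes while activity continues. Loosening the staining threshold would only mislabel cells.

Restart, again finishing patterning before doxycycline. Seed in standard Neurobasal containing B27 without vitamin A, and withhold Plus until day seven after seeding. By day fourteen, expect around 80% of cells to show TBR1 and FOXG1. This may vary between lines, so confirm the cause by comparing TBR1 and HOXA1 across wells with early, postponed and no Plus.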